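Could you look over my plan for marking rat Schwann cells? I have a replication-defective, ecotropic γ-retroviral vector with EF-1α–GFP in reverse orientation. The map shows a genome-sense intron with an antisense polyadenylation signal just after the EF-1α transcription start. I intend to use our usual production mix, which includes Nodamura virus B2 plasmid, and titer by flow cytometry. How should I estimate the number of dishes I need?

A quick pilot with that mix could understate what your vector can yield. B2 counters the response to double-stranded RNA from opposing transcripts, but your intron already stops the antisense transcript early. With nothing to rescue, B2 can reduce titer.

1. Make transfer, packaging and envelope plasmids your default mix, leaving out B2.
2. Expect nearly dark producers. GFP returns in target cells because the intron is spliced out before packaging.
3. Use a dilution giving under 20% positive cells. Transducing units per mL equal positive fraction × cells seeded ÷ mL of supernatant.
4. Divide the units you need by the yield per dish.

If the yield is poor, look for splice sites flanking the packaging signal, which could cause missplicing, and move to a backbone without them. Should you switch to VSV-G, also suspect spliced progeny entering producers and regenerating double-stranded RNA.

Evidence for the B2 penalty is limited. To measure it, compare at least three paired preparations with and without B2, balancing DNA with empty plasmid.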